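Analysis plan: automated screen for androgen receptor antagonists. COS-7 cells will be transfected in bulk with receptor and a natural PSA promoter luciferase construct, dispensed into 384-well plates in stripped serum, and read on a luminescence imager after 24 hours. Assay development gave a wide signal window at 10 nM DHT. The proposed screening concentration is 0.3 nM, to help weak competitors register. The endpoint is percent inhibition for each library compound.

Agonist concentration will be fixed only after titration in the screening format. Although 0.3 nM seems adequate from receptor affinity, the PSA promoter can remain almost uninduced even at 1 nM, leaving nothing to inhibit. Evidence across laboratories is inconsistent, so the titration will establish whether this applies here.

PSA and a tandem-response-element reporter will each receive vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM DHT in three independent runs. Vehicle signals will be compared, since high background narrows fold induction. Each curve will be modeled as fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is DHT concentration and n is estimated freely.

We will select a measured concentration on the rising portion that separates clearly from vehicle. If low androgen is essential, the tandem reporter will be preferred, as it should respond strongly by 1 nM.

Inhibition will equal 100 × (DHT alone − DHT with compound) / (DHT alone − vehicle). Plates whose denominator is indistinguishable from zero will not be scored. Hits will be confirmed on PSA within its responsive range.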